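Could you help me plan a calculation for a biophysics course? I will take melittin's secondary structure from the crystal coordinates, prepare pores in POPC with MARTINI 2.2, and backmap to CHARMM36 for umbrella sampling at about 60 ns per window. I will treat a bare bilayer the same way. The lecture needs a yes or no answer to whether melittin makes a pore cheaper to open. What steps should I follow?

Your planned preparation is adequate for this question.

There is a known complication when people need the size of melittin's nucleation free energy, or want to know whether its pore is metastable. The crystal-derived kinked assignment gives a higher free energy than a continuous helix, by roughly 25 kJ/mol in cholesterol-free POPC, because short atomistic windows retain their starting structures. Both profiles look converged. Labs have obtained differing results on this, so people asking those questions should check both assignments in their own system.

You are asking only whether melittin lowers the cost relative to a bare membrane. Either assignment answers that, so you can skip the second preparation.

1. Build the melittin system with the crystal-derived assignment, and build the bare bilayer with the same lipid count, salt concentration and temperature.
2. Generate coarse-grained configurations running from an intact membrane to an open pore. Use the same reaction coordinate for both systems, and prepare three independent replicas of each.
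3. Backmap the configurations to CHARMM36, minimize their energy and equilibrate them.
4. Run your umbrella windows with matching spacing and bias settings, and discard the initial equilibration period from each.
5. Confirm that neighboring histograms overlap, adding windows where they do not. Combine them with the weighted histogram analysis method, and compare early and late portions of the data for drift.
6. Set each profile to zero at the intact membrane. At the same open-pore value of the coordinate, subtract the bare membrane's free energy from that of the melittin system, and estimate the uncertainty from the replicas.

Expect melittin to lower the cost. If the difference is negative and clearly exceeds the replica error, tell the class that the answer is yes, and note the kinked assignment in your methods.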